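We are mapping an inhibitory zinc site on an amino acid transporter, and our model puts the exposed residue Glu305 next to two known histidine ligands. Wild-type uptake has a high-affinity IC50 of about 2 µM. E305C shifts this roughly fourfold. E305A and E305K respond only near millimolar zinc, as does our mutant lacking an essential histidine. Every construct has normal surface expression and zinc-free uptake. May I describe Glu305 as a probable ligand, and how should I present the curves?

Yes, that is a reasonable description. Such assignments become suspect when alanine leaves inhibition unchanged and the claim rests on small lysine or cysteine effects, which can occur without a native contact. Your alanine mutant loses high-affinity inhibition while expressing and transporting normally, so the usual interpretation applies.

Plot all the constructs over the same submicromolar to millimolar range, each normalised to its own zinc-free uptake. Compare a single-component fit with v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2), where v/v0 is normalised uptake, f is the fraction inhibited through the high-affinity site, and K1 and K2 are the high- and low-affinity IC50 values. Tabulate K1 and f wherever that component is measurable.

Lead with the overlay of E305A and the histidine mutant, which shows that only background inhibition remains. The milder E305C shift is compatible with cysteine partly replacing the carboxylate.

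Keep the word "probable", since activity measures binding indirectly and mutational assignments have not always agreed between labs. Check the glutamate's distance to zinc if a metal-bound structure becomes available, and go ahead with the write-up.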